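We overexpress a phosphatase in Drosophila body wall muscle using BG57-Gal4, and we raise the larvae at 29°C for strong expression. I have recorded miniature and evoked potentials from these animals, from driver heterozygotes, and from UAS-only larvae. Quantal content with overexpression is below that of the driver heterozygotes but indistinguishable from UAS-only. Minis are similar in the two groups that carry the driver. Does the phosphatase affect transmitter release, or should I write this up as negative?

The customary rule is to accept a phenotype only if it differs from both parental controls, but that assumes they share a baseline. In warm-reared larvae, a muscle driver can itself reduce quantal size by around a third and prompt roughly 50% more release. Removing that increase leaves quantal content looking just like the driverless value, so you may have a real effect.

Begin by rearing wild type alongside your three genotypes. Work out mean EPSP over mean mEPSP per junction, and measure how far the driver sits from wild type, since this shift has been characterized in few stocks. Compare UAS-only with wild type to detect leak. Judge the phosphatase against the driver heterozygotes. Matching minis with lower quantal content could reflect either blocked compensation or weaker basal release.

Next, repeat at 25°C and confirm overexpression, because compensation can already be faltering at 29°C. Include a receptor impairment with and without the phosphatase, keeping the driver in both. Claim a homeostatic defect only if the control compensates and the overexpressing animals fall short.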